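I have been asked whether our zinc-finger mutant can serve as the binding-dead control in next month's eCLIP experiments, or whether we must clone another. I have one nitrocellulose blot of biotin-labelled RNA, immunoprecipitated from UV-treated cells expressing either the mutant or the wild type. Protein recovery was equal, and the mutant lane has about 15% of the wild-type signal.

Nitrocellulose retains some non-crosslinked RNA, typically just under a tenth of the crosslinked signal and sometimes a fifth or more, although evidence is limited. My mutant's apparent binding could therefore be background.

I will run both proteins beside matched no-UV samples, measure identical regions unsaturated, subtract local background and compare the UV-minus-no-UV differences before recommending new cloning.

I must use our actual membrane, since retention varies by supplier and product, and a less contaminated one can retain more. Input-normalized eCLIP profiles usually change little, but this decision rests directly on blot intensity.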